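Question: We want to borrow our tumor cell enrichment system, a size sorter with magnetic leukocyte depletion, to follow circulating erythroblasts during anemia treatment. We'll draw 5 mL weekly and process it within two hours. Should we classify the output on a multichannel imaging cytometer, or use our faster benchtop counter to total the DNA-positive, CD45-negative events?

Best answer: The quick option defines your target by a missing antigen, after a purification that already favors everything large and antigen-free. Objects that have lost their plasma membrane meet both conditions, whatever cell they came from.

On this system, bare nuclei can outnumber erythroblasts about threefold. Anemic patients may differ, but every such nucleus would push your count upward, and a change in their number could pass for a treatment response.

Choose the imager, and give both populations a positive label. Combine the DNA dye with glycophorin A, CD45/CD16, CD41 and fluorescent concanavalin A, which marks nuclear envelope glycans. Because whole cells can also take up some lectin at their surface, titrate it against them and against isolated nuclei first. Count events positive for glycophorin A alone as erythroblasts, list lectin-positive, lineage-negative ones separately as bare nuclei, and express both per milliliter of blood.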